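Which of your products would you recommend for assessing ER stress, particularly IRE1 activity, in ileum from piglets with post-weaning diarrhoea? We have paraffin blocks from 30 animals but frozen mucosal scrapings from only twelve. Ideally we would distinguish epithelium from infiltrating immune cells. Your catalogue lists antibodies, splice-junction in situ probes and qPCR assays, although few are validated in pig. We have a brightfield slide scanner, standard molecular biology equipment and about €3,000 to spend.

I'd recommend our splice-junction in situ probe for spliced XBP1 with chromogenic detection, supported by qPCR and a phospho-IRE1 blot on your twelve scrapings. XBP1 splicing reports IRE1's RNase output, and in situ detection lets you locate it in all 30 animals using your scanner. The probe must match pig XBP1, so have us check that before ordering, as it may need a custom design.

I would spend the budget in this order:

1. Allow roughly €500 for pig-matched qPCR assays covering spliced and total XBP1, its target DNAJB9, the broader stress markers HSPA5 and DDIT3, and two stable reference genes. Scrapings mix cell types, so a flat result won't exclude a local response.
2. Reserve about €1,500 for probes and detection reagents, subject to a quote including controls. Pilot four to six blocks with a pig housekeeping probe and a negative probe, since prolonged fixation weakens signal. Check that you have a suitable humidified hybridisation incubator.
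3. If the pilot works, stain the remainder, mixing affected and healthy animals within batches. Score dots per cell blind, separately for villus epithelium, crypts and lamina propria.
4. Allow about €600 to blot phospho-IRE1 (Ser724) and total IRE1. Lyse part of each scraping with phosphatase inhibitors, and verify the band by IRE1 knockdown in pig cells.
5. Keep about €400 for pig-reactive cytokeratin and CD3 antibodies on adjacent sections. Haematoxylin separates most compartments, while CD3 shows where intraepithelial T cells could confuse scoring.

Plasma cells normally splice XBP1 strongly. They make a useful internal positive control, but their infiltration could raise the qPCR signal without any epithelial stress.

Conversely, during Salmonella infection IRE1 can be phosphorylated and signalling while spliced XBP1 and DNAJB9 stay flat, possibly because the splicing ligase RTCB falls. Evidence is mixed and may not apply to your piglets, so compare phospho/total IRE1 in affected and healthy animals before calling it inactive.

If the quote is too high, run in situ on a balanced subset, favouring animals with matching scrapings. If the RNA in the blocks is poor, use BiP immunohistochemistry across all 30, first validating it on paraffin-embedded pellets of untreated and tunicamycin-treated pig cells, such as IPEC-J2. That reports general ER stress, leaving qPCR and the blot as your IRE1 evidence. I wouldn't use phospho-IRE1 antibodies on the blocks, because their specificity in paraffin sections is hard to establish.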